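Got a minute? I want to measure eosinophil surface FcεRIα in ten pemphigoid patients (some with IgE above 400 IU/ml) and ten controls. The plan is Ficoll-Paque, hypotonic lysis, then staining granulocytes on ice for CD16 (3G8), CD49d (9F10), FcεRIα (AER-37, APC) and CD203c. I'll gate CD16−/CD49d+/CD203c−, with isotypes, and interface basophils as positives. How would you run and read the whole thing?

The clone is what I'd look at first, because with IgE above 400 IU/ml much of the FcεRI will be occupied. An antibody that competed with IgE would read falsely low in exactly those patients. But AER-37, also called CRA-1, binds outside the IgE-binding site and sees both free and occupied receptor. You'll be measuring total surface FcεRIα, with no need to strip the IgE.

So run it as planned. Process fresh blood promptly, with patients and controls side by side. Keep the Ficoll interface for basophils, lyse the pellet briefly and restore tonicity. Block Fcγ receptors, stain with titrated antibodies for about 30 minutes on ice, wash, and acquire at fixed settings with a viability dye and compensation controls.

Gate live, single, high-side-scatter cells, then CD16−/CD49d+/CD203c−, aiming for at least 5,000 eosinophils. They are autofluorescent, so compare each donor's signal with the APC isotype in that same gate. The CD203c+ interface basophils should be bright, confirming that the stain worked.

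Report isotype-subtracted median fluorescence for each donor, with percent positive as a secondary measure. Compare groups by Mann–Whitney test and relate signal to serum IgE by Spearman correlation. Expect any eosinophil shift to be modest, with controls near background. A higher signal in patients means more surface receptor, while flat eosinophils beside bright basophils mean little or none, even in your high-IgE donors.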